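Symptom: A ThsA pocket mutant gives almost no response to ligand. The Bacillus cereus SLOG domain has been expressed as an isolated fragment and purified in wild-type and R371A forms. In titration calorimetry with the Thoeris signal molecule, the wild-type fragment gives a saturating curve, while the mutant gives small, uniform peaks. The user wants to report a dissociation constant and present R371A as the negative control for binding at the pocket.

This is the expected pattern for a binding-defective mutant, and R371A is a suitable control once routine quality checks pass.

The same substitution needs caution when full-length ThsA is used to measure NAD+ loss or leaf death. There, the SLOG domain seems to restrain the attached NADase, and pocket changes can switch the enzyme on. An isolated SLOG fragment has no NADase domain to release, and this experiment asks only about binding. Follow the standard procedure.

1. Confirm that both fragments are soluble and folded, using size-exclusion chromatography and a thermal melt or circular dichroism. Unfolded protein would also give a flat trace.
2. Check that protein and ligand were prepared in the same buffer. If they were not, dialyze both proteins together, dissolve the ligand in the final dialysate, and repeat.
3. Verify the protein and ligand concentrations. Use the same concentrations, temperature and injection schedule for both fragments.
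4. Titrate ligand into buffer alone. Integrate all peaks and subtract these dilution heats from both protein runs.
5. Fit the wild-type data to a model with one class of sites, and inspect the residuals. Record stoichiometry, enthalpy and the association constant, Ka. Calculate the dissociation constant as Kd = 1/Ka. If the transition is too steep to define Ka, lower the concentrations or report an upper limit for Kd.
6. Compare the mutant trace with the buffer run. If they are indistinguishable, do not force a fit. Repeat at a second temperature, since binding can produce little heat at a particular temperature.
7. Repeat with independent protein preparations to estimate uncertainty.

Report the wild-type affinity and, if the mutant remains flat, state that the R371A fragment shows no detectable binding under these conditions.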